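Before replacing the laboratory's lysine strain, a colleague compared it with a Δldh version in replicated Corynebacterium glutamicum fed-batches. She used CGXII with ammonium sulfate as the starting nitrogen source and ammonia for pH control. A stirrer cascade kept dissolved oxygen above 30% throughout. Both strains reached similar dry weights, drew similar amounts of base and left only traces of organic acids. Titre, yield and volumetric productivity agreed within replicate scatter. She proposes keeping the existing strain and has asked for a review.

Her recommendation is sound, and the comparison needs no extra arm.

The medium deserves suspicion when a Δldh strain grows badly in oxygen-limited, urea-free CGXII. Under those conditions the parent makes plenty of lactate and draws ammonia through the pH controller, while the mutant draws much less. That difference may be part of the reason urea can restore the mutant's growth, and it justifies a urea test before rejection.

Here, dissolved oxygen stayed above 30%. The trace acids and similar base consumption confirm that neither culture depended on lactate formation, and there is no growth deficit to repair. Removing a pathway that carries little net flux would be expected to change little. With similar dry weights, dividing titre by biomass would also leave the verdict as it is.

She should report the mean and spread of final titre, lysine formed per glucose consumed, and titre per hour. The conclusion should say that the deletion gave no detectable benefit in this aerobic process. The laboratory can keep its existing strain.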